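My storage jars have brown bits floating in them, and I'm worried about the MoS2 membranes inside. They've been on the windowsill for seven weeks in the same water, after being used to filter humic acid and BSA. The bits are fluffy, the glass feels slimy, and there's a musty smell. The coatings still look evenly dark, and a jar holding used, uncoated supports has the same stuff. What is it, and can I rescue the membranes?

It's almost certainly microbial growth, probably bacterial biofilm with some mould, feeding on leftover BSA and stained by humic acid. The uncoated supports have it too, so shed MoS2 is an unlikely explanation.

You may rescue them for practice or rough screening, but I'd make fresh ones for publishable data. Biofilm changes flux and rejection, and seven weeks in light and aerated water can oxidise MoS2 even while it looks dark.

Try one coupon first:

- Wearing gloves, lift it out and rinse gently with deionised water, without wiping or sonicating.
- Soak it in 70% ethanol for 15 to 30 minutes if the support tolerates that, then rinse thoroughly without letting it dry. Keep bleach and peroxide away, as both attack MoS2.
- If slime remains, try a short soak in dilute protease cleaner, bearing in mind that detergents can loosen the coating.
- Compact it, then compare water permeability and rejection with its earlier values. Lower flux suggests remaining fouling, while higher flux with lower rejection means damage, and I'd discard that set.

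Disinfect the old water and empty jars with bleach, and rinse the jars well. In future, rinse membranes straight after use and keep them in degassed, sterile water at 4 °C in the dark, changed weekly. Store fouled and unused coupons separately.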